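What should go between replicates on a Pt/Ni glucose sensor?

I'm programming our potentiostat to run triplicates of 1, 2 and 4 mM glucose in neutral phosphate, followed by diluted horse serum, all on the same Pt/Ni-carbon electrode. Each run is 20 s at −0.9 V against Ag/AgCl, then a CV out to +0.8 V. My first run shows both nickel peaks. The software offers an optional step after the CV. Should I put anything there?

Most people would enter an oxidizing potential, as for poisoned platinum. However, your platinum is mostly making hydroxide. Glucose reacts on NiOOH, which seems to hang on to gluconate, and holds as mild as 0 to +0.2 V make repeatability worse.

Enter −0.2 V for 60 s, leave the stirrer off, and swap solutions afterward. Don't leave the box empty, because the signal fades despite your −0.9 V step. That setting hasn't been widely optimized, so try nearby potentials with your 4 mM standard and keep whichever gives the least drift in raw current.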